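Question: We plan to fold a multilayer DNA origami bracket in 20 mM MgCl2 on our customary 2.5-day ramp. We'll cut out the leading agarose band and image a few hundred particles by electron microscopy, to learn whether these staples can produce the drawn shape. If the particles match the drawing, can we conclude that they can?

Best answer: A treatment that long raises the question of overshoot, where continued processing diverts product into something unwanted. Origami can fold in 1–4 hours, and further warmth mainly adds multimers, probably as finished objects associate. That misleads you when you judge a design by its aggregate share, or need the whole mixture to be monomeric.

You are asking only whether the shape can form, and looking only at the excised band. Long ramps still give much the same monomer band, and the multimers stay behind in the gel.

So yes, matching particles would support that conclusion. Run your customary ramp, extract the leading band and image it as planned.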